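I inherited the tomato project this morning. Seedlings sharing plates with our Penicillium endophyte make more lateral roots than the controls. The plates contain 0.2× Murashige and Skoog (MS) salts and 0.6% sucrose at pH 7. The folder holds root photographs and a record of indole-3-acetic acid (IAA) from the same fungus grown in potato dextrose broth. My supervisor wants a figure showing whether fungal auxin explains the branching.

What bothers me is that the chemistry and the roots come from different media. Established Trichoderma producers can branch roots on dilute MS while yielding no detectable IAA in it, even when fed tryptophan. I don't know whether Penicillium does likewise, so the figure must centre on the two media side by side.

I will grow the fungus for 48 hours in broth and in our plate recipe without agar. Each mycelium then gets divided into fresh medium, with or without 10 mM tryptophan, for 48 hours more. Uninoculated flasks will show background, and medium spiked with IAA will show whether I can recover it.

For each flask, I will take 30 mL of filtrate to pH 3, extract it in the dark with 15 mL of ethyl acetate, dry the organic phase and redissolve it in 50 µL. I will run 5 µL on silica beside indole standards in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Staining takes a spray of van Urk and Salkowski reagents (1:3) and seven minutes at 90°C.

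Other metabolites can land where IAA does. I will therefore label a spot probable IAA only if its colour also matches and tryptophan strengthens it. A Salkowski reading of whole filtrate would lump several indoles together.

Next I need evidence of activity. Arabidopsis DR5::GUS auxin reporter seedlings will get each extract for 24 hours, and I will compare leaf and root staining with solvent and IAA controls. Live fungus is no substitute, since co-culture can dim the root tip signal while increasing branching.

If only broth is positive, my caption will say that production on our plates is unsupported. Mass spectrometry could still find traces, and roots might induce synthesis. I would then try divided plates for volatiles, controlling for carbon dioxide, and check any benefit in soil.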